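Dear student,

A chemist who makes iron oxide nanoparticles tends to take for granted that the iron in the flask is in the particles. Warm citric acid can dissolve a good share of it, though, and an iron assay counts that share regardless. The amount of working magnetic material is then overstated.

Any test that detects a substance regardless of its whereabouts can mislead like this. Keep that in mind as we turn to your plan.

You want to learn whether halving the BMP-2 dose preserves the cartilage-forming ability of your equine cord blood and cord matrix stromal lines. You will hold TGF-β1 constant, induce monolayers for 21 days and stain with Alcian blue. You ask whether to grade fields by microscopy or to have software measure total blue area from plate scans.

The scan is just as indifferent to whereabouts, and so risks overstating the portion that matters. Your working particles are the deposited matrix, and your dissolved iron is stain inside cells. Cultures that make little cartilage in 3D can be about as blue as good ones for that reason. I don't know whether a lower dose shifts the balance, but if it does, you could approve a medium that yields less matrix.

Choose microscopy, and decide where the colour is before grading it. Stain at pH 1, code the wells, and pair brightfield with phase contrast at 10× and 20×. Disregard blue confined to cell bodies. Compare doses on extracellular staining above uninduced controls, and since that score is unvalidated, check both doses in 28-day scaffolds before switching.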